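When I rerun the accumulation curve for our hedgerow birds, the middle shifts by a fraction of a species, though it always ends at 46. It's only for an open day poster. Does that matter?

No, that's normal, and the curve is fine for your poster. The software shuffles the order of your surveys many times and averages the results, so each rerun gives a slightly different middle. It always ends at 46 because, whatever the order, the full set of surveys contains the same 46 species.

You can use the version you have. If you'd like it to come out the same every time, either of these will do it in R:

1. Put set.seed(1) just before the line that calculates the curve, which fixes the shuffling. Using 1,000 permutations will also make the line smoother.
2. If you use the vegan package, choose method = "exact" in specaccum. This calculates the average curve directly, with no shuffling.

For visitors, label the axes plainly, such as "Number of surveys" and "Bird species found". A caption could read, "We recorded 46 species in our hedgerows. New ones turn up quickly at first, then get harder to find." Say "recorded" because, if the line is still rising at the end, there are probably a few more out there.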